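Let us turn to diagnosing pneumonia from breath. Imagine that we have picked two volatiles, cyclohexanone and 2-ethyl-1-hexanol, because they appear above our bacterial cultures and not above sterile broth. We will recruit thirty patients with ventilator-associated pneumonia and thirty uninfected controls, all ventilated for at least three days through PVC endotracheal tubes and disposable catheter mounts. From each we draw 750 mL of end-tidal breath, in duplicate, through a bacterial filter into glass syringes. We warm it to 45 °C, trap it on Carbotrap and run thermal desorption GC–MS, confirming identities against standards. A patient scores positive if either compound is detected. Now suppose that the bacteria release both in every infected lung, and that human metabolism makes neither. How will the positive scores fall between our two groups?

I first want to ask where these markers earned their place. They were chosen by comparing cultures with sterile broth, where bacteria are the only difference and the vessel's background is accounted for. Scoring a patient positive on detection alone relies on something further, namely that nothing else between lung and trap supplies either compound. Human metabolism is excluded, but this breath also passes through a good deal of plastic.

That matters for these two molecules in particular. Cyclohexanone is a standard solvent for bonding PVC medical tubing and connectors, and its residues escape from the finished devices. 2-Ethyl-1-hexanol is a precursor and breakdown product of DEHP and related plasticisers in flexible PVC. Every patient is breathing warm, humid gas through such materials, with the endotracheal tube held at body temperature.

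Could three days of ventilation have flushed them away? Emission will decline, but it would have to fall below the detection limit for both compounds. Concentrating 750 mL for GC–MS typically reaches roughly parts per billion or lower, the plasticiser is a large reservoir, and replacement catheter mounts bring fresh solvent. I doubt that many patients would get below that limit. Glass syringes and a bacterial filter cannot remove vapour already in the sample, while duplicates and standards will simply confirm that it is there.

I therefore expect positive scores in all or nearly all of both groups, close to thirty against thirty, with apparently excellent sensitivity and almost no specificity. The bacterial contribution would be real, but added to a background that already triggers the score. Before recruiting, I would run warm, humidified clean gas through the same tube, mount and filter over several days. I would then choose markers absent from that blank, or retain these two only if their concentrations in infection clearly exceed those in controls matched for device type and age.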